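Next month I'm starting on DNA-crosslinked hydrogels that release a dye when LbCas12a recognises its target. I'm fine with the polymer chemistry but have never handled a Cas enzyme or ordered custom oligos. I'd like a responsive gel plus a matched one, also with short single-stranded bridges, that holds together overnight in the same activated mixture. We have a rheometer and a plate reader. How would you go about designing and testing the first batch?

I'd make two polyacrylamide gels, one bridged with ordinary DNA and one with mirror-image L-DNA, which has matching physical properties but isn't recognised by Cas12a. Even fully phosphorothioate or 2′-O-methyl bridges can still be cut overnight. Protection varies between setups, so check your linker before casting.

1. Order two acrydite anchors of about 18 bases and a linker pairing with both, leaving 10 to 15 T-rich bases unpaired centrally. Request HPLC purification. Make all three control strands L-DNA, since it won't pair with ordinary DNA, and get quotes now. Using L-DNA or locked nucleic acid (LNA) only in the gap is cheaper, but leaves the arms somewhat vulnerable. With LNA, modify every gap position, since partial substitution only slows or redirects cutting.
2. Buy LbCas12a, a validated guide and its double-stranded target with a suitable PAM. Use RNase-free supplies and aliquot the guide.
3. Preincubate 100 nM enzyme with 120 nM guide for 15 minutes in the supplier's magnesium buffer. Add 10 nM target and confirm activity with a quenched reporter at 37 °C. Check both linkers on denaturing PAGE after overnight exposure.
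4. Copolymerise each anchor with 4% acrylamide without bis. Anneal with 0.3 to 1 mM linker and high molecular weight fluorescent dextran, since free dye leaks. Wash thoroughly.
5. Test triplicate 10 µL gels with and without target in a sealed plate, sampling the supernatant. Compare storage moduli before and after on larger samples.

Add fresh reporter the next morning to confirm that the surviving gel still faced active enzyme.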